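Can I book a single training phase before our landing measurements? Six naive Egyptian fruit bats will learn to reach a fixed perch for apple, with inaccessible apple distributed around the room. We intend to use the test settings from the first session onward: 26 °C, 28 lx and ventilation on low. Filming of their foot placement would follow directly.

People often ask whether the bats will just follow the smell, but your decoy fruit covers that. Starting novices under test conditions gave me more pause, because learning can require cues that a practised animal no longer needs. These bats may fail to learn a perch's position in near darkness, probably for want of a view of the room. For that to happen, though, the room must be dim, and your 28 lx is a level at which they learn the task.

One phase is enough. Let them find the food in free flight, then vary the release points, keeping your settings throughout. Film each bat once it has achieved 80% success on two consecutive days.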